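Three neurons glow in a row when the worm C. elegans is soaked in the dye DiI. Three also glow in its relative Pristionchus pacificus, but apparently one cell has joined the set and another has left. Borrowing the names probably misidentifies all three. What a label selects in one setting need not be what it selects in another.

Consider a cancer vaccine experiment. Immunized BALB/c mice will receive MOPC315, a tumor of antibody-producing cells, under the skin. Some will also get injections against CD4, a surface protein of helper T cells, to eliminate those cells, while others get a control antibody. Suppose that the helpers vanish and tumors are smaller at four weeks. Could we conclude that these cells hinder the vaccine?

That reading equates a label with an identity on unfamiliar ground, where other cells may share the label and have their behavior misattributed. As with the dye in the second worm, the expected pattern conceals the question of who was marked. Here the consequence goes beyond naming, since marked cells can be destroyed. MOPC315 reportedly carries CD4 itself, and sparse evidence suggests that the antibody slows it, probably directly. Even protective helpers could thus look harmful, although removing immune-suppressing T cells remains another explanation.

Their role would be undetermined, because an antibody intended for immune cells can hit the cancer too. Researchers should first stain the tumor cells with that same antibody. If it binds, they should keep it out of the animals, and compare protection in mice given T cells from vaccinated donors, with and without the CD4 fraction.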